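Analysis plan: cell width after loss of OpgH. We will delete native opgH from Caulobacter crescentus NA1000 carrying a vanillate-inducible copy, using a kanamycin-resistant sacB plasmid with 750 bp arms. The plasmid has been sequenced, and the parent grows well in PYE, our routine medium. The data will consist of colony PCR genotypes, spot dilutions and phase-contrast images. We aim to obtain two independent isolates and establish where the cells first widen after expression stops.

Most people would first build the strain in PYE with vanillate and pick more colonies if no deletion appeared. Equal arms predict 50% deletions, but recovery in PYE can be near zero, even though the completed strain grows normally there with inducer. We will therefore construct it entirely in M2G, at 30°C.

1. We will autoclave agar in water (1.5% final), cool it, and add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. Liquid medium will omit the agar.
2. Recovery, integrant selection, outgrowth, sucrose counterselection and patching will all use M2G with 0.5 mM vanillate. This is the most important requirement, because the vulnerable stage is unknown.
3. We will allow three to five days per plating, adjusting for colony size.
4. For each of two integrants, we will genotype about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the arms.
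5. If a set contains no deletion, we will stop and examine the medium and complementing copy. The probability of missing a deletion of frequency f in n independent colonies is (1−f)^n, so 24 negatives place f below roughly 12%.
6. We will accept isolates that require vanillate in spot dilutions and look normal when induced. After washing out inducer, we expect bulging near the stalked pole at around five hours in PYE, and later in M2G. We will measure width along the cell hourly against induced controls.
7. Accepted isolates may be maintained in either medium with vanillate, since depletion is lethal in both. Adding any reporter or allele will require a return to M2G.

Support for this choice is qualitative. Periplasmic glucans protect the envelope at low osmolarity, which could explain failure in PYE, but M2G also alters nutrition and growth rate. We will therefore record recovery without assigning it a mechanism, and will not substitute salted PYE.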